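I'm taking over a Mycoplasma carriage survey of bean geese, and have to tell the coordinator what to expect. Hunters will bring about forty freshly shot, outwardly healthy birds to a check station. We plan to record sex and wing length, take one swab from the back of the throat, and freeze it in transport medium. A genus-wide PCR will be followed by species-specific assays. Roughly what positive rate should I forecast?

The words "genus-wide" make this sound exhaustive, but the breadth is all in the primers, while the collection covers one small area of the body. Whenever an organism is concentrated in a particular organ, the rate measured elsewhere says more about anatomy than about how many hosts have it. The error runs downwards, because hosts are missed.

So where do geese keep their mycoplasmas? I can't deduce that from chickens, whose familiar species live in the airways. In geese they are known to be associated with the cloaca and reproductive tract. As written, then, my forecast is a few per cent, and quite possibly no positives. The species assays would have almost nothing to work on, and we'd be tempted to write that wild birds in good health rarely carry these bacteria.

They can carry them commonly, and the cloaca is where to look. I'll change the sheet to specify a sterile synthetic swab, inserted 1–2 cm into the vent and rotated against the lining, kept cool and frozen at −20 °C the same day. Each PCR gets an internal amplification control against faecal inhibition. I'll tell the coordinator that over half of the cloacal swabs could be positive, though that figure rests on little evidence and may shift with season and population.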